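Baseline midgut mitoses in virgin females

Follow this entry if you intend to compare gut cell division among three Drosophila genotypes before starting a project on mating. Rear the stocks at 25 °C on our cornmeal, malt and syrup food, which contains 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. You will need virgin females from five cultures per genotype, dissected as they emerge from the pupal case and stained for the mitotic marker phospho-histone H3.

1. Use the standard food. At one facility, vials housing virgin Drosophila females on this recipe repeatedly develop a mucous film, which probably stimulates gut renewal. That concerns adults kept on food, and yours go straight to dissection.
2. Clear the cultures of adults and collect females as they emerge, so that their ages match.
3. Dissect and fix immediately, then stain the genotypes together to keep staining comparable.
4. Count mitoses blind and average within each culture, because its flies share an environment. Compare the genotypes as usual.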